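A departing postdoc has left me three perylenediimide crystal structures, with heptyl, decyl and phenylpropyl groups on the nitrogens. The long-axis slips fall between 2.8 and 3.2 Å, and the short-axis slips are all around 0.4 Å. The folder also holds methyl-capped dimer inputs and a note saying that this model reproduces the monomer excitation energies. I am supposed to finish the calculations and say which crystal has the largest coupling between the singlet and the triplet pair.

These couplings come from cutting a pair out of the crystal, shortening its chains and computing how the two molecules' states interact. The answer therefore depends on what I leave between them. The monomer check says little, since the frontier orbitals have nodes at nitrogen and hardly respond to the substituent.

At my slips, chain hydrogens probably sit near carbons carrying the neighbour's active orbitals. Methyl would lose those contacts, and so would hydrogen, making that comparison falsely reassuring. I could be off by up to about twofold in either direction, so no scale factor would rescue my ranking.

I'll view the intact dimers, then rebuild the inputs with at least ethyl, extending through any contacting atoms. The chain orientations, slips and spacing must match the crystals. I'll include charge-transfer mixing in both states and check the bright and dark excitons.

Support for ethyl is computational and thin, so I'll compare each capped coupling with the full-chain value at one affordable level, lengthening caps that fail. I'll name a winner only if its lead clearly exceeds the remaining discrepancy.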